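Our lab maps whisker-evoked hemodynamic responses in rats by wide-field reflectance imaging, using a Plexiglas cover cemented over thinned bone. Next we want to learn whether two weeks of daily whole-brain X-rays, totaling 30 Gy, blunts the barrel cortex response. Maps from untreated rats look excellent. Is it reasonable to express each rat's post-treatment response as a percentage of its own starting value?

Normalizing to each rat's starting value is standard, but it puts the cover and cement through the X-ray course, which may degrade them optically. A blurred map could then pass for a blunted response, while sham covers would be spared. Irradiate the rats first and install the covers once they recover. In place of starting values, use separate sham-treated rats matched for age, surgery date, and imaging date. The concern comes from limited experience in mice, so you could test it by following vessel definition through exposed and unexposed covers in live rats.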